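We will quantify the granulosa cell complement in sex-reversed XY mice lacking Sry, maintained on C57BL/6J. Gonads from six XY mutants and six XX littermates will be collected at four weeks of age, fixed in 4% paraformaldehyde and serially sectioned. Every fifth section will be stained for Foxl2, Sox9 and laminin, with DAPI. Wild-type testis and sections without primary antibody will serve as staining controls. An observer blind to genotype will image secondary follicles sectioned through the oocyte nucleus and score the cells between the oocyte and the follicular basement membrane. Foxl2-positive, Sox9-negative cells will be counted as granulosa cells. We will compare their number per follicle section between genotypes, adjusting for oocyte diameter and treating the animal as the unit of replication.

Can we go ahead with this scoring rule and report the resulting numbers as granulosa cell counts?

The main concern in an XY gonad is whether a supporting cell could be given the wrong identity. Without Sry, the supporting lineage is expected to follow the ovarian pathway, and any cells that had acquired Sertoli character should be flagged by Sox9. The testis control shows that this stain works, so a negative result is interpretable. The tendency of C57BL/6J to form ovotestes with weak Sry alleles is of little concern here, because Sry is absent altogether.

Foxl2 alone would be insufficient, since some ovarian stromal and theca cells also express it. The proposal counts only cells between the oocyte and the laminin boundary, however, which excludes those populations. Within a secondary follicle, that position and marker combination is strong evidence of granulosa identity.

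Age could matter because XY ovaries lose oocytes early, and follicles that have lost their oocyte may later develop Sertoli-like cells. At four weeks I would expect growing follicles still to be present, though possibly fewer than in XX littermates. Requiring an oocyte nucleus excludes empty remnants, and a smaller number of eligible follicles would mainly reduce precision. Cutting more closely than every fifth section would add some follicles, but with diminishing benefit, because the comparison ultimately rests on six animals per genotype.

Granulosa number also rises steeply as follicles grow, so a difference in follicle stage could masquerade as a genotype effect. Restricting the analysis to secondary follicles, using a near-central plane and adjusting for oocyte diameter address this reasonably well. Blind scoring and replication by animal deal with the other obvious sources of a spurious difference.

I am confident that the scoring rule is sound, and the authors can go ahead as proposed. The numbers can be reported as granulosa cells per secondary follicle section, which is the measure they have specified.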